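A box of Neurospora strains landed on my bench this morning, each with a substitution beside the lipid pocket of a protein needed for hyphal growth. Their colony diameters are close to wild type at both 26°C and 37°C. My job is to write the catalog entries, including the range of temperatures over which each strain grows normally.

I can't get a range from its two ends. In yeast, lipid-pocket mutants can fail at 35°C yet grow at 37°C, possibly because extra heat supplies more PI(4,5)P2. Whether Neurospora does this is something I'll have to check. I'll grow every strain beside wild type at 26, 30, 35, and 37°C in verified incubators, repeat any dip, and list each temperature's result separately. Until then, the entries will read "grows at 26°C and 37°C; intermediate temperatures untested," and temperature sensitivity stays an open question.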